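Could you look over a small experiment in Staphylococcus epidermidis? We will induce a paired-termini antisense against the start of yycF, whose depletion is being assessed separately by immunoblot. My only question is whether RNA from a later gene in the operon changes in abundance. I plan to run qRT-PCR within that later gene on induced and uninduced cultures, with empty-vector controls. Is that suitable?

Most people would amplify within the later gene, and here that is right. Downstream primers can mislead when used to judge silencing at an upstream antisense site, where signal can plunge locally. That effect varies among labs and calls for checking both positions. You are asking about the later gene's own RNA, which your amplicon measures directly.

Confirm primer efficiency, include controls lacking reverse transcriptase, and calculate 2^(−ΔΔCt) using a stable reference and the uninduced cultures. Compare with empty vector to identify inducer effects. Keep your design and report the result for that gene.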